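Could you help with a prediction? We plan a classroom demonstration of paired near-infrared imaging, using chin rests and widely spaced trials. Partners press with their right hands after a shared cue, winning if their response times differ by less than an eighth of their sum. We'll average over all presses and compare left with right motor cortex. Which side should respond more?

Head movement would be most people's concern, but your chin rests should limit it. I paused instead over a score with two contributors, since abundance of one can masquerade as the other. Calcium imaging, for example, probably undercounts firing in neurons that glow less per spike. In your game, people who merely react quickly can win without coordinating.

Anyone measuring cooperation should check for that, as labs' results are mixed. They should also taper the margin for fast presses and tell players that speed makes winning harder, without giving the formula or breakpoint.

To mislead, though, wins must be read as evidence of coordination, and they never enter your comparison. Your pairs may well race, but a right-hand press is driven mainly by the left motor cortex either way. Keep the usual rule, and expect a larger rise in oxygenated haemoglobin on the left.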